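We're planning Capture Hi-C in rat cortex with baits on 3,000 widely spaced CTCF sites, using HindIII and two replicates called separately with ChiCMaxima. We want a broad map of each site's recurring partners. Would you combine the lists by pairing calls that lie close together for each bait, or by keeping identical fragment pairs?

Both options compare peak locations estimated from a light sampling of many possible events. In such data, a few counts either way can shift a maximum, so recurrence is easier to establish than exact position.

Your scattered baits resemble a promoter panel in this respect. I'd suspect that the same partner will often appear on different fragments, and that demanding identity would strip real contacts from the map.

With promoters, good replicates can show exact agreement below 10% for ChiCMaxima and around 50% for GOTHiC, without GOTHiC's loops being better. Findings differ between labs and your baits differ too, so verify it by plotting nearest-call distances between replicates, bait by bait.

If they cluster within several fragments, pair nearby calls. Take the cutoff from that plot, trying 20 kb first, and report both agreement rates. Treat each partner as a region, because that cutoff can't distinguish neighbouring enhancers or CTCF sites.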